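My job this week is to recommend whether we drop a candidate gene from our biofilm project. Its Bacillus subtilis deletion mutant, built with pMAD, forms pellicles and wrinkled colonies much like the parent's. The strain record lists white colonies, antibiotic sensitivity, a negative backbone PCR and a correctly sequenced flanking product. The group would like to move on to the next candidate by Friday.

Junction and vector checks cannot detect a target copy acquired elsewhere during construction, which can happen even with a single-copy gene. Such a copy, if expressed, could explain these normal biofilms. I don't know how often copies arise, so I will test before recommending anything.

I will use two primers unique to the deleted sequence and wholly within it, with parental DNA, a no-template reaction and an unrelated locus from the mutant DNA as controls. If the product is absent and the controls work, I can interpret the phenotype. If it persists in fresh DNA after restreaking, I will discard the clone and repeat the assays with a verified one.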